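Can a method make the compound that it finds?

Reducing a nitro group on certain opioid-like molecules with hydrogen and palladium should simply give an amine. In hydrochloric acid, a chlorinated amine can form too. The evidence is limited and the route unknown, but the byproduct is easily dismissed as ordinary over-reduction.

Heating membrane proteins in SDS detergent should simply unfold them. Those with many membrane crossings can instead aggregate, giving a strong blot band that looks like a form with sugars attached. In each case, the working conditions cause an extra, unrecognised change.

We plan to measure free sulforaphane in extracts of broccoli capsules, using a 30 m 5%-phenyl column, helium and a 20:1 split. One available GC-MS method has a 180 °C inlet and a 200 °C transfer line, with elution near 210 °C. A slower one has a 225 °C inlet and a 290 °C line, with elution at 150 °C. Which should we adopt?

The methods differ in where a vulnerable molecule meets heat, and for how long. Side reactions accumulate with time, so the highest setting need not do the most damage.

The column, like the flask or sample tube, is where the molecule lingers. The first method risks converting sulforaphane there into 3-butenyl isothiocyanate, weakening its signal and inventing a capsule ingredient. Choose the second, which avoids column decomposition.

1. With helium at 1.5 mL/min, hold 60 °C for one minute, then ramp at 10 °C/min to 150 °C.
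2. Hold for 14 minutes, extending this until sulforaphane elutes completely, before cleaning at 280 °C.
3. Keep the 225 °C split inlet, which degrades under 1%, and the 290 °C line, which causes no detectable breakdown.
4. Inject pure standard and trace m/z 113 throughout, since the sharp early peak reports only inlet breakdown. If a broad hump with the product's spectrum precedes sulforaphane, lower the elution temperature.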